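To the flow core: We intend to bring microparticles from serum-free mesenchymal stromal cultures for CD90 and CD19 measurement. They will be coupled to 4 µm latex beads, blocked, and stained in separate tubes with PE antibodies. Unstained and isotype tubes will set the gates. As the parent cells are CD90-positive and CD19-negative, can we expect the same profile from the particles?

Most users fear that their particles will be too small to see, but your beads are well within our range.

Our concern is that the gates come from tubes that never receive the measuring reagent. Such tubes cannot register that reagent's own stickiness, which then lands on the positive side of the line.

You could consequently get two positives: a spurious CD19 suggesting contamination, and a CD90 that you accept because you expected it. Antibodies to either can stain microparticles lacking the antigen, even with clean isotype and particle-free controls.

Please bring several identically made particle preparations from cells confirmed negative for each marker. We'll stain equal amounts with the same antibodies and concentrations, and report only differences that consistently exceed the spread of those negatives.

Bring blocked, empty beads for each antibody as well, since experience with blocking latex varies. If they keep staining, we can try labelling and washing your particles before coupling, with the antigen-negative preparations going through that procedure too.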